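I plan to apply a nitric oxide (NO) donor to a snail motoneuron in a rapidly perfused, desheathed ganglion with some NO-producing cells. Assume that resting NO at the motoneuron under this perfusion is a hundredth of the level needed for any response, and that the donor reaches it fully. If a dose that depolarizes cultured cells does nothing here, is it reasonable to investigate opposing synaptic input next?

You are adding something that the preparation can also provide, and an unnoticed supply can turn a control into a treatment. Supposedly unfed frog larvae may be in that position, possibly swallowing microbes from their water. In ganglia, steady NO release can saturate a neuron's response, leaving a donor ineffective and the circuit wrongly blamed.

For that to happen, ambient NO must be high enough to act. Yours is a hundredfold below threshold, so the whole response range remains available.

So yes, go ahead. The result would show that the cell behaves differently in tissue, with opposing input a reasonable candidate, though culturing can also change cells. Record inhibitory events during application, block the relevant receptors, and see whether the same dose then depolarizes it.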